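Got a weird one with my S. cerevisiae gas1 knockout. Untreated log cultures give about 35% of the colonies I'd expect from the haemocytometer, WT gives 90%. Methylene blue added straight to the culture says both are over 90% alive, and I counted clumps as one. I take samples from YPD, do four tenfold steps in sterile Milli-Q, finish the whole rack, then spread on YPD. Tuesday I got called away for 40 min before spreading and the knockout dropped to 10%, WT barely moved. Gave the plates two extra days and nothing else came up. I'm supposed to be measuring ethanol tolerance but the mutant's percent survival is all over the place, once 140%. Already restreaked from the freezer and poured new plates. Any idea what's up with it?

My best bet is that the Milli-Q is killing your knockout. Cells lacking Gas1 have a weak wall, so hypo-osmotic shock can lyse them. That fits Tuesday's drop, and your methylene blue looks fine because those cells never saw water. It would also explain 140% survival, if the untreated control sat in water longer than the treated sample.

To check, split one log culture and dilute it in Milli-Q, YPD or 1 M sorbitol, spreading immediately and after 40 minutes, with WT alongside. I'd expect the knockout to fall with time only in water. For a same-day hint, pellet some cells, resuspend in water for 40 minutes and stain with methylene blue.

If that's it, use YPD as your diluent, since it matches what they grew in, or sorbitol if it recovers more. Use it for any washes too, and dilute and spread each sample before starting the next.

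If counts stay low in every diluent, the fragile cells may be dying during plating. Mix gently, spread with a cool spreader, stop before the surface dries, and try YPD plates with 1 M sorbitol for both strains.

I'd repeat the ethanol measurements once untreated recovery is steady and close to WT. Ethanol may worsen the water damage, so the old numbers can't be rescued with a correction factor.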